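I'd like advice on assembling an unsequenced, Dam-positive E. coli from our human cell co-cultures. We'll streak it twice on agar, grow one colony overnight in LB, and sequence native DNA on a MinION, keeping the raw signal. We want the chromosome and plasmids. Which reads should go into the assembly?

A co-culture origin makes me ask whether the pool you'll call bacterial holds anything else, since a mixed pool overstates its named ingredient. When co-cultures are sequenced directly, human repeats escape host alignment, producing false plasmids and tangled contigs. There you would also select reads carrying Dam 6-methyladenine.

That problem requires human DNA in the extraction, however. Two streakings and a fresh broth culture leave the human cells and their DNA behind, so yours is an ordinary pure isolate.

Use the reads that pass routine quality filtering, with no host subtraction or methylation selection. Estimate depth by dividing their total bases by about five million, and run your usual long-read assembly and polishing.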